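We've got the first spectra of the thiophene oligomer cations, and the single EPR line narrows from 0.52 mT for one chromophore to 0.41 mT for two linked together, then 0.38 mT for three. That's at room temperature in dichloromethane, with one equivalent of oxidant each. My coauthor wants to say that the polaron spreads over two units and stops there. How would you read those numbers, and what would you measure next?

The numbers suggest sharing over at least two units, but don't show that it stops there. Ideal 1/√N narrowing predicts 0.37 and 0.30 mT, so your widths give effective sizes of 1.6 and 1.9. However, a constant 0.26 mT contribution added in quadrature gives about 0.41 and 0.37 mT with full sharing. Uneven spin density would also limit narrowing. Fast hopping can mimic delocalisation, while slower hopping adds broadening that could mask some of the narrowing.

1. Repeat with 0.3 to 0.5 equivalents, diluted and degassed, at low power and modulation, to check for extra broadening.
2. Follow an oxidant titration by UV-vis-NIR to check for dications and see whether the trimer's polaron bands shift further.
3. Cool the samples, since broadening may reveal hopping, then measure frozen-solution proton ENDOR. Matching dimer and trimer couplings at about half the monomer's would support your coauthor. If all three match, the spin sits on one unit when frozen.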